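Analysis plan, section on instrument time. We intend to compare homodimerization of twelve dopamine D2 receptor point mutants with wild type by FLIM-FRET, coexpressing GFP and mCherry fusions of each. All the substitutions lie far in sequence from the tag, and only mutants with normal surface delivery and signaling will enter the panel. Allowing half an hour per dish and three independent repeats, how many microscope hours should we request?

The panel contains thirteen different donor constructs. At least one other receptor has a normally functioning mutant whose acceptor-free lifetime departs from wild type by as much as FRET would move it. Any such gap here would hide or inflate dimerization under a shared reference.

Each construct therefore gets its own donor-only dish in the same session, supplying τD for E = 1 − τDA/τD, with τDA measured in its dish containing acceptor. Thirteen constructs, two dishes each and three repeats make 78 dishes. We will request 39 hours.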